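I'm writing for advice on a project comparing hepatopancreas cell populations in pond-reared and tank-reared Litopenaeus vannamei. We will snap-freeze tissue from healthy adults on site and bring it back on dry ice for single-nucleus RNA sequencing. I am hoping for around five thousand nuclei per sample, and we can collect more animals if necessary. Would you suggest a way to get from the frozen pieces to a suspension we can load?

Most frozen-tissue protocols use a detergent such as Tween-20, but in this organ bench experience is that the resulting nuclei are too degraded to load. Handling or digestive enzymes may be to blame instead. Still, detergent-free mincing gives intact-looking nuclei, so start there and work quickly on ice.

Prepare a stock containing 146 mM NaCl, 10 mM Tris-HCl pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. Mincing buffer is 2 mL stock, 20 µL 2% BSA and 1.86 mL nuclease-free water. Wash buffer is half-strength stock with 40 U/mL RNase inhibitor.

Put 10–50 mg, still frozen, into 1 mL mincing buffer. Scissor it for a minute, and pipette for half a minute each with a P1000 and P200. Strain at 40 then 20 µm, rinse with 1 mL mincing buffer, and add 3 mL wash buffer. Centrifuge (500 g, five minutes, 4°C), resuspend in 20 µL wash buffer per milligram, and check outlines with trypan blue.

Libraries can fail despite good-looking nuclei, so freeze duplicate pieces at both sites.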